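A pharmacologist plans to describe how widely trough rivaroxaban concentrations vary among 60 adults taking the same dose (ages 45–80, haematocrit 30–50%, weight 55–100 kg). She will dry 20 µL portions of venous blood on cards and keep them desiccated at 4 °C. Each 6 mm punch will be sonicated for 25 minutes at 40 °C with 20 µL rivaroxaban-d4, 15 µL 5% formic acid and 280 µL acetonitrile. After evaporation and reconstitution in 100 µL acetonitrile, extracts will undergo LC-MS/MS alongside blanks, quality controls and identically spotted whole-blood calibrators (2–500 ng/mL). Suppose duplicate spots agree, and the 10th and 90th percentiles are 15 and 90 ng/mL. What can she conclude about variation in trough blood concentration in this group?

The observed percentiles differ sixfold, so the question is how much of that spread the method could create. Haematocrit is the main candidate. Blood with more red cells spreads less on a card, so a fixed 6 mm punch contains more blood. Duplicate spots share this bias, and calibrators made at one haematocrit cannot remove it. Across 30–50%, however, a rough estimate of the error is 10–15% either side of a mid-range calibrator. Even if the low percentile were underestimated by 15% and the high one overestimated by 15%, the corrected values would be about 18 and 78 ng/mL, still more than fourfold apart. That alignment is a worst case, and errors largely unrelated to concentration would widen the distribution very little.

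Extraction is a second consideration. Rivaroxaban-d4 added with the solvent corrects for later losses and ionisation differences, but not for incomplete release from dried blood. Identically spotted calibrators account for average recovery, leaving only differences between samples. Recovery tends to fall as haematocrit rises, partly opposing the volume bias, and it would have to differ severalfold to explain this result. That is unlikely for cold, desiccated cards processed alike. Both percentiles also lie comfortably within the calibration range.

She can conclude that trough whole-blood concentrations really do vary widely in this group, with the central 80% lying at about 15–90 ng/mL, a roughly sixfold span to which spot effects contribute little. The figures describe whole blood and would need conversion before comparison with plasma ranges. They do not identify the cause of the variation, which could include clearance, absorption, adherence and the exact time since dosing.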